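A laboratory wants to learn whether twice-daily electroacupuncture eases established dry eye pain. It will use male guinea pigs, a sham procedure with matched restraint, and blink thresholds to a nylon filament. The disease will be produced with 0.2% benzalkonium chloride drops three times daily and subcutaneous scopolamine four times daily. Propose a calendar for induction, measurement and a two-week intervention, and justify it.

Model answer: Judging an intervention by change from baseline assumes that the baseline represents the condition being treated. In a model built on continuing damage, that may fail, because early injury and the established disorder can push one measurement in opposite directions.

The direction and dates must come from observation. In this model, touch responses almost vanish around day 10, probably because the cornea is acutely injured. They then overshoot normal by day 21 under the same exposure. Starting in the first phase would make sensitivity rise during therapy, so a helpful intervention could appear to worsen pain. A sham group would reveal the drift, but the experiment would still not have begun with established pain.

The calendar should open with pre-induction thresholds and include saline controls. Days 1–21 are for induction, with veterinary oversight and predefined humane endpoints. Numbness around day 10 is expected and doesn't signal a failed model. Day 21 is the baseline, a supported date although not necessarily the earliest possible. Animals are randomized if they are hypersensitive and still have dry eye, with ulcers and edema largely gone.

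Real or sham treatment occupies days 22–35, while the drops and injections continue. Groups are tested on the same days, since untreated sensitivity tends to keep rising. Relief is credited only if thresholds move toward normal without the cornea deteriorating.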